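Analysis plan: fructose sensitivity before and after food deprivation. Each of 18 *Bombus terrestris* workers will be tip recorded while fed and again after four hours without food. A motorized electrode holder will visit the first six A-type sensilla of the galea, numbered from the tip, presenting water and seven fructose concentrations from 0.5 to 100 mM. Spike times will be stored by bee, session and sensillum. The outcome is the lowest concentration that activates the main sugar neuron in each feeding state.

Only sensilla 1–3 will enter the analysis, in every bee and both sessions. Sensilla 4–6 fire more to water, and those spikes cannot be sorted from the sugar neuron's. Because solutes suppress this background, blank subtraction or an additive position term would underestimate the fructose response. Pairing sessions does not repair that.

For each state, we will fit `spikes ~ concentration + (1|bee) + (1|bee:sensillum)`, with concentration categorical, and report the lowest concentration exceeding water after Holm correction, alongside the step below. Evidence for the positional pattern is limited, so a water-only pilot will check it first.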